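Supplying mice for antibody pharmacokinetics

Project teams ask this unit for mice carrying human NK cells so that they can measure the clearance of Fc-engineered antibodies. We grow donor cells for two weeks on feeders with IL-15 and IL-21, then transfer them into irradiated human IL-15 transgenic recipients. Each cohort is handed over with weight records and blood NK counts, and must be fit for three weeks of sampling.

1. Wash the cells two to four days before injection and replate them in RPMI with 10% serum, omitting all cytokines. Fully activated cells, even freshly washed ones, can trigger IFN-γ release and sometimes drastic weight loss within two days, compromising the sampling cohort.
2. Keep later feeds free of cytokines too. The recipient supplies IL-15, so engraftment should hold.
3. Confirm that CD69 has dropped while viability and CD16 remain, because the cells must still engage antibodies.
4. Try each donor in a few irradiated mice, weighing daily, because donors differ and this practice has limited validation.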